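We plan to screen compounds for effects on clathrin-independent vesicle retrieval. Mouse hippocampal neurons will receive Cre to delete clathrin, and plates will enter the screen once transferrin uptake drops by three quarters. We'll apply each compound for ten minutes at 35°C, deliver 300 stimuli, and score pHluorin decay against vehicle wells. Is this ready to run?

Your entry rule uses the failure of one process to certify the shutdown of another. That is unsafe when the two need different amounts of a shared component, because the thriftier one carries on. Yeast splicing reporters show this well: cells can make too little product for a visible band and still have enough to grow.

Transferrin uptake is your vanishing band, while retrieval may be the thriving colony. Your plates could still be retrieving vesicles with clathrin, and inhibitors of that ordinary route would be credited to a different pathway.

With a quarter of clathrin left, transferrin uptake is largely lost but retrieval can be nearly normal. With an eighth, retrieval can collapse, including at your temperature. The literature is divided, so check this before committing the library. Run a pilot to 90% depletion or more, sampling every day after about 70%. Divide background-subtracted clathrin staining by that in untransfected neighbours, and plot uptake and initial decay slope against this fraction. If retrieval collapses, confirm that restoring clathrin rescues it, and reconsider the screen. If it persists, describe it as resistant to the measured depletion.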